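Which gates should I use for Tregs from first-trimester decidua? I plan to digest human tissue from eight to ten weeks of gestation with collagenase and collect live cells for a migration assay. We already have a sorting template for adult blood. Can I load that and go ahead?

Compare CD25-high CD127-low with CD25-high CD26-low before sorting. In collagenase-digested human term decidua, the blood gate misses some Tregs because they express CD127, and the CD26 gate is a workable alternative. That isn't established for the first trimester, and findings vary between labs.

Surface-stain some of your digest for CD4, CD25, CD26 and CD127, then fix it for FOXP3 and Helios staining. Using identical CD25 thresholds, ask what fraction of each gate expresses both factors (purity) and what fraction of all double-positive CD4+ cells it catches (recovery). Sort with whichever balance better suits your assay.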